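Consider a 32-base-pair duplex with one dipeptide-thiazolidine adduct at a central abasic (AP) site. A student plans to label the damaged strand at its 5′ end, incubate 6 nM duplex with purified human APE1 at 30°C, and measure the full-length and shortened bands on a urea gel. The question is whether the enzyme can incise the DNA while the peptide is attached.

Start from what makes the short band:

Product = incised adduct + incised contaminating or reverted AP DNA.

The first term depends on buffer. It is almost zero at 10 mM MgCl2 and pH 7.5, even with micromolar enzyme, but grows steadily at 0.1 mM MgCl2 and pH 6.8. High magnesium erases it, whereas higher pH only shrinks it. A negative in standard buffer therefore settles little, and both buffers are required, with EDTA carryover accounted for.

That term also depends on enzyme, but only up to 10–20 nM at this DNA concentration. Past that plateau, only time increases it. After a quicker start, the remaining adduct halves roughly every quarter of an hour, so sample from 5 to 40 minutes.

The second term is indistinguishable from the first with a 5′ label. Hence measure the adduct band itself, checking its stability without enzyme and with APE1 plus 10 mM EDTA, beside AP and undamaged controls.

The peptide stays on the downstream piece, so repeat with a 3′ label. Conclude that APE1 incises the intact adduct when that piece migrates more slowly than the AP product.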